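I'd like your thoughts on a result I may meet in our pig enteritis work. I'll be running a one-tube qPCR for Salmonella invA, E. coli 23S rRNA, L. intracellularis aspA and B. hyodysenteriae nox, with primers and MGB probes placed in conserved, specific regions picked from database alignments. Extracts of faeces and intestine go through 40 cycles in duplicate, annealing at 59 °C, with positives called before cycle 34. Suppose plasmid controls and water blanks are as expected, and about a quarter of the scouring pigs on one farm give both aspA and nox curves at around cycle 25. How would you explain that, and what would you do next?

Cycle 25 is nine cycles inside your cutoff, which means roughly 500 times more template than a borderline positive. With clean blanks and plasmid controls behaving, that is a substantial signal, well beyond what I'd expect from trace contamination or late background.

Could the pooled oligos be recognising some other pig pathogen? To give a curve, unrelated DNA would need to bind two primers at a suitable spacing and also match a probe between them. MGB probes are particularly intolerant of mismatches, and you chose specific regions from alignments. Weak off-target recognition usually comes up late, if at all, whereas these are strong signals for two different genes from unrelated bacteria. They also appear in only some of the pigs, although penmates share much of their gut flora. Cross-reaction is an unlikely explanation.

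The biology, meanwhile, fits well. Lawsonia infects enterocytes mainly in the ileum, while B. hyodysenteriae colonises the caecum and colon. Both spread by the faecal–oral route and affect growing pigs, so on a farm carrying both, a quarter of scouring animals having the pair is entirely credible. The Cts alone won't tell you which contributes more to an individual pig's diarrhoea.

I would read this as real co-infection with L. intracellularis and B. hyodysenteriae, and tell the farm vet promptly. Next, tabulate single and double positives by pen, age and recent medication, and estimate loads against the plasmid standards. In any pigs necropsied, look for proliferative ileal thickening and mucohaemorrhagic colitis to establish what damage each is doing. Send fresh faeces or colon for anaerobic Brachyspira culture and susceptibility testing, because resistance affects drug choice. The vet can then plan treatment, cleaning and pig flow to control both infections.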